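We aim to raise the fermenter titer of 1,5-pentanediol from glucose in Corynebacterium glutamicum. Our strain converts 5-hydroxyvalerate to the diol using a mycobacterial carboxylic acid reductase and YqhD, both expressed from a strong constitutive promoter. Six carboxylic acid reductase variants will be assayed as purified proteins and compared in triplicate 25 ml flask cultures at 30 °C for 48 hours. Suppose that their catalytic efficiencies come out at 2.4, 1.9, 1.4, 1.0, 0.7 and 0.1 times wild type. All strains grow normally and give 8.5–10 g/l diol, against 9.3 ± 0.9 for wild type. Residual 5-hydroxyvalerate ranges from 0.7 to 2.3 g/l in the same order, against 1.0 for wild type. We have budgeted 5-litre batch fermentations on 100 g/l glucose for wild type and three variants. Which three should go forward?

It is tempting to take the three fastest enzymes, so let us see what speed has bought us. Across a 24-fold range of efficiency, every titer lies within the wild type's 9.3 ± 0.9 g/l, so we cannot rank on titer. Could the purified assay be irrelevant inside cells? Probably not, because residual 5-hydroxyvalerate rises steadily as efficiency falls. But even converting all of the wild type's remaining 1.0 g/l would add only about 0.9 g/l of diol, and an enzyme with a tenth of its efficiency nearly keeps up. In flasks, the reductase appears to have capacity to spare, with precursor or cofactor supply more likely setting the titer.

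Choosing the top three would therefore stake every vessel on faster reduction becoming beneficial in the fermenter, which we have not measured. It might, since 100 g/l glucose and better aeration could deliver precursor faster. However, this strongly and constitutively expressed enzyme consumes ATP, competes with YqhD for NADPH, and makes a reactive aldehyde. At higher flux, a fast variant risks outrunning YqhD, in which case a slower one could keep the cells productive for longer. Normal flask growth argues against toxicity at the present load, but does not test the heavier one.

If we ran only 2.4, 1.9 and 1.4, we could pick a respectable winner and never discover that the better direction was downward. Including slower enzymes exposes that at no extra cost. The 2.4 variant already tests whether more activity helps, and 1.9 and 1.4 mostly fill the gap between it and wild type. The 1.0 variant offers no contrast. The 0.1 variant gives the only large reduction while still producing well, and 0.7 covers a mild reduction in case 0.1 becomes a bottleneck.

We should take the 2.4, 0.7 and 0.1 variants forward with wild type, following 5-hydroxyvalerate and growth alongside diol to distinguish insufficient conversion from declining cell health. I am fairly confident that this is the most informative set, but these data cannot tell us which will win.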